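Things declared switched off often keep enough activity to matter. I've been reading about speech software set to erase vowel variability from what speakers hear. Much remains, probably from tracking and filtering errors, so people who go on correcting their vowels may still be doing it by ear. Independence can't be claimed until the removal is verified.

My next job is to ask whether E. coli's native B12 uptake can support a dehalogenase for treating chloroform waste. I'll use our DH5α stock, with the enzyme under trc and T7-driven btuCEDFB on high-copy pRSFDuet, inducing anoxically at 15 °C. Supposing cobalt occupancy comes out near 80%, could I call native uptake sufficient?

I'd be trusting an unverified zero as well. The absent T7 polymerase is my software setting, and good loading is my continued vowel correction. The source of the remainder differs, probably being background transcription from many copies, but I'd likewise dismiss something that was still contributing, and overrate native uptake.

This helper can roughly double cobalt loading and activity in DH5α, so the native figure might be nearer 40%. I'll get that figure from an empty-vector strain grown alongside, both with 1 µM hydroxocobalamin. For the treatment work itself I'll stay with trc in DH5α, which can substantially outperform BL21(DE3) even on native uptake, and keep the helper unless the empty vector matches it.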